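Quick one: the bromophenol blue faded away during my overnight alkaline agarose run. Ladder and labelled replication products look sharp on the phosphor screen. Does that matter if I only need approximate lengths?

No, it doesn't matter. Bromophenol blue normally fades at high pH and diffuses during long runs, and this has no effect on how the DNA migrates. With a sharp ladder and sharp products, you can use the gel as it is.

For approximate lengths, plot log ladder size against distance from the well and read off your products in nucleotides, staying within the ladder's range. For a smear, quote the peak or range, remembering that longer strands look disproportionately bright if they are labelled throughout.

If you'd like a visible marker next time, use bromocresol green in the loading buffer, as it holds its colour much better in alkali.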